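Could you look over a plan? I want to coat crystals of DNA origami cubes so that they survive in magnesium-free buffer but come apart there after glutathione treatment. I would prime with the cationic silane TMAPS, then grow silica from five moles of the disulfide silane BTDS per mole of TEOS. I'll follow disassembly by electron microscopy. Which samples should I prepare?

A coating can be fed mostly cleavable silane and still resist glutathione. On origami crystals, your five-to-one blend gives silica that doesn't dissolve in it, although labs' experiences with blends vary. TEOS may react faster and largely exclude BTDS, or it may contribute enough permanent links to hold a BTDS-rich coating together.

Prepare a batch with no TEOS. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. Add 1.86 µL of undiluted BTDS, warm stepwise to 21°C, and shake overnight, for 24 hours in total. Coat another batch with your blend at matched dose and time.

Incubate each for three hours with and without fresh 10 mM glutathione. Wash, leave for three hours in magnesium-free Tris-acetate-EDTA, and image beside bare crystals. Score whether the structures fall apart, since much of the silica can remain even when they do.

Make BTDS alone your working recipe, and adopt the blend only if its crystals survive without glutathione and collapse after it.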